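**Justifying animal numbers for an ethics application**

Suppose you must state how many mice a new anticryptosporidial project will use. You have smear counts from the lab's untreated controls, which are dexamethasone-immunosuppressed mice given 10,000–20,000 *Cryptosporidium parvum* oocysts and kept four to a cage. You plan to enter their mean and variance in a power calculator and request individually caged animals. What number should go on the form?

1. Change the request to four per cage before calculating. Isolation cuts counts in this model by several-fold to tens of times and leaves roughly a third or more of mice without detectable oocysts. Figures from grouped controls would promise a signal that isolated controls may not supply.
2. Average each control mouse's repeated counts. From these, estimate the standard deviation σ and within-cage correlation ρ on the scale you will analyze, since power depends on both.
3. Calculate n ≈ 16σ²/δ² per arm, where δ is the difference worth detecting. This gives about 80% power at two-sided 5% significance for independent animals.
4. Multiply n by 1 + 3ρ, because four cagemates are not independent. Round up to whole cages, with several per arm.
5. Specify individual pellet collection, randomization by cage and analysis of cage means, so that the experiment matches the calculation.
6. Reserve single cages for work that must exclude transmission, or for when your own isolated controls shed reliably. Otherwise, request the total from step 4 across all arms, since a failed experiment wastes more animals.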